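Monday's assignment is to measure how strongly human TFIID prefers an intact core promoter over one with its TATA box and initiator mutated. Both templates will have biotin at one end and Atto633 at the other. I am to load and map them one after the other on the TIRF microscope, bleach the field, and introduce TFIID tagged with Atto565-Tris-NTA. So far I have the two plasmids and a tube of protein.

What remains at each position after bleaching? A dye remnant does. Intact Atto633 has been described as sticking to this protein label, and its remnant might too, making both promoters look occupied and shrinking the preference. Blank areas would never reveal that.

I'll therefore build a unique restriction site about six bases inside the dye-bearing primer. Once coordinates are saved, I'll cleave, flush away the fragments, and drop any surviving spots before TFIID goes in. The effect's size is unknown, so I'll test digested against undigested mutant DNA, using TFIID and label alone.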